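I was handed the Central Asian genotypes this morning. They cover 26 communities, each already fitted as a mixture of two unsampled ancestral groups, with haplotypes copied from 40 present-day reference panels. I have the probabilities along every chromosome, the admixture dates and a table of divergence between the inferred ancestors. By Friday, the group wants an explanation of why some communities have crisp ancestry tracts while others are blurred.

A copying model can tell two ancestors apart only if the donors relate differently to them. That means my divergence table may explain next to nothing, since source Fst can be large while every panel sits midway between the sources.

I need Rst, which measures that contrast. I'll rebuild sources a and b from the most probable segment calls, leaving out fits whose minor source is nearly empty. Next comes Weir–Cockerham Fst against every panel p, with per-site counts, taken as a ratio of sums. Calling that F, I'll average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across the 40 panels.

To quantify crispness, I'll use expected r² ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], for haploid probabilities X at G positions.

Blurring with low Rst would suggest inadequate donors, particularly where source Fst is large. With high Rst, I'd consider old mixing or a tiny minor contribution.

I should promise only a loose relationship on Friday, because the evidence is narrow. I'll also date the bottom-ranked communities independently, since their fits could be overconfident.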